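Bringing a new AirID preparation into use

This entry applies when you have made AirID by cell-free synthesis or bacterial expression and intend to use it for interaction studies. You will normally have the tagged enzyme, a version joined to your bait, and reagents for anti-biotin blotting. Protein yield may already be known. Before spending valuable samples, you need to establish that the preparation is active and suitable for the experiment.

Always assess AirID by the biotin it puts on another protein. The active, unfused enzyme lacks the self-biotinylation band seen with BioID and TurboID, so blotting it alone gives a false negative.

1. Probe for the enzyme's tag, because this confirms expression and marks its position, around 35 kDa plus tags.
2. React it with biotin, ATP and a differently sized AviTag substrate. Substrate labelling above a no-enzyme control establishes catalysis only.
3. Preincubate the bait fusion with a known partner for one hour at 26 °C, then label for three hours with 500 nM biotin. Read the partner's band, because the fusion can become labelled regardless of binding.
4. Include free AirID and a non-interactor to measure nonspecific labelling. For extracts, include a no-template reaction to identify naturally biotinylated proteins.
5. Troubleshoot by comparing the two assays. Passing step 2 alone points to binding, orientation or lysine accessibility. Failing both despite good expression points to enzyme, biotin or ATP.

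Evidence for the missing band is narrow. Extra biotin or longer exposures might reveal traces, but never require them for acceptance.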